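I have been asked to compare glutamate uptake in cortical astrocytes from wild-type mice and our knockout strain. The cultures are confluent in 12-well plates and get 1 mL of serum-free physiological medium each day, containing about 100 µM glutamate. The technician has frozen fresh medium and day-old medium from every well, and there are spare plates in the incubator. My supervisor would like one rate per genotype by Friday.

What catches my eye is that a whole sheet of astrocytes gets only 100 nmol of glutamate a day. Patient-derived glioblastoma monolayers, which use astrocyte-like uptake machinery, can clear this concentration in around 3 hours and spend the next 21 with almost none. If my cells do likewise, the frozen samples will show both genotypes consuming the whole ration, however different their speeds.

I am borrowing that timing from another cell type, and even there reports conflict, so I need to test it on the spare plates.

I'll take medium at feeding and after 0.5, 1, 2, 3, 6 and 24 hours, with wells of medium alone to correct for drift. Only the first straight stretch goes into the fit. Its fall in µM per hour, times 1 mL, over mg of protein, gives nmol per hour per mg.

If too few points clear the assay floor, or removing the last one shifts the slope, I'll repeat with tighter spacing. Friday's comparison will use those early slopes. An empty day-old sample gives me only a minimum rate.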